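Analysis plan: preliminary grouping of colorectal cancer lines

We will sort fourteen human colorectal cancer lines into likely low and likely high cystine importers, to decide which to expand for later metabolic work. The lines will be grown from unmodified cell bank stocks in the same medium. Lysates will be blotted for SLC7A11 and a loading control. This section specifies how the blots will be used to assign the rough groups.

Rank the lines by loading-normalised SLC7A11 signal from an unsaturated blot. Abundance broadly tracks cystine uptake among unmodified lines, which is sufficient for rough grouping.

Bands can mislead when a low-expressing human cancer line is given tagged SLC7A11. Such cells can need more protein than a naturally moderate line for similar uptake, so they are matched by measured uptake, even at a stronger band. All fourteen lines here express only their own transporter. We will therefore classify faint-band lines as likely low importers and strong-band lines as likely high importers.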